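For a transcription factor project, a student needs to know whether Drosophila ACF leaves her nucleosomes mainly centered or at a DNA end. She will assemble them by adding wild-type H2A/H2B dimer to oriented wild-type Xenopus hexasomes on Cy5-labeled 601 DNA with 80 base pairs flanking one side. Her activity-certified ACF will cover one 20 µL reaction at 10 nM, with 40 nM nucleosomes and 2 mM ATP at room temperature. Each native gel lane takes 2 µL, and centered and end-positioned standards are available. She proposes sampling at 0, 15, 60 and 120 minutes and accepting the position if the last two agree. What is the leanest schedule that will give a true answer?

A native gel records the mobility of Cy5-labeled particles, from which the position left by ACF is inferred. Agreement between two late samples shows that the distribution has stopped changing, which could reflect either a steady state or a stalled reaction.

Stalling is unlikely to mislead here. The enzyme is certified, there are only four nucleosomes per complex, and ACF normally slides nucleosomes within minutes. Even at several hundred ATP per minute, 10 nM enzyme would consume only a fraction of the 2 mM supply in two hours. The 80 base pair flank is ample, and four lanes use just 8 µL.

The substrate deserves a closer look. Oriented hexasomes can be used to build asymmetric nucleosomes, and a defective acidic patch on one face could bias the direction of sliding. Here both dimers are wild type, so the product is an ordinary symmetric nucleosome. Leftover hexasomes would migrate differently, but the zero sample, beside the end-positioned standard, will expose them. The asymmetry of the 601 sequence may affect rates, but should not override ACF's sensing of linker length.

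The remaining issue is whether centering could be a passing stage. With two equivalent faces, ACF moves the octamer preferentially toward the longer flank until the flanks are similar, and nothing supplies a later drive to an end. The 60 and 120 minute samples would test that persistence anyway. The 15 minute sample reports only the speed of approach, which enters neither the question nor the acceptance rule. Zero is still required to demonstrate movement.

Sample at 0, 60 and 120 minutes, run these beside both standards, and accept the position if the last two agree. The 15 minute lane can be dropped. Mainly centered nucleosomes are very likely.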